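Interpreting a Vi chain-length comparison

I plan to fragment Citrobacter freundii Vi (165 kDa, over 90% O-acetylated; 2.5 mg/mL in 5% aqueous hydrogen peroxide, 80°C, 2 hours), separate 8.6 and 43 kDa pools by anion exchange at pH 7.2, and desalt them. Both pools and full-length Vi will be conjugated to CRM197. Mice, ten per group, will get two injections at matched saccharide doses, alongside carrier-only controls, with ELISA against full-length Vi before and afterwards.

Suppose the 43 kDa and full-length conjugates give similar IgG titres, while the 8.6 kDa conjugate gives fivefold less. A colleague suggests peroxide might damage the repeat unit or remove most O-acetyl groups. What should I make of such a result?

Your ELISA measures IgG that binds intact Vi, much of it directed at O-acetyl-dependent epitopes. A badly deacetylated fragment could therefore give low titres even if length were irrelevant, so your colleague's concern deserves sizing up.

To explain a fivefold drop, acetyl loss or sugar oxidation would probably have to be extensive and concentrated in the short pool. O-acetyl esters are stripped readily by alkali, but much more slowly in mildly acidic to neutral water, and neither your peroxide step nor chromatography at pH 7.2 should remove most of them. Radical cleavage also needs few hits. An 8.6 kDa chain has roughly 33 repeats, so only about 3% of linkages have been broken. Some ends and occasional internal residues will be oxidised, but most repeats should survive. Moreover, the 43 kDa pool had the same exposure and performs like untreated Vi, whereas wholesale damage would have impaired both pools. Proton NMR of the pools would readily confirm this.

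The other consideration is that matching saccharide doses does not match carrier dose or attachment density. Modest differences are unlikely to explain fivefold, and your usual saccharide-to-protein and free saccharide measurements would reveal a grossly poor conjugation.

I would read the result as a chain-length effect. In this conjugate format and schedule, 43 kDa is enough to match the full-length IgG response, while 8.6 kDa is less immunogenic, plausibly because it cross-links B-cell receptors less effectively. Peroxide damage is an unlikely explanation.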